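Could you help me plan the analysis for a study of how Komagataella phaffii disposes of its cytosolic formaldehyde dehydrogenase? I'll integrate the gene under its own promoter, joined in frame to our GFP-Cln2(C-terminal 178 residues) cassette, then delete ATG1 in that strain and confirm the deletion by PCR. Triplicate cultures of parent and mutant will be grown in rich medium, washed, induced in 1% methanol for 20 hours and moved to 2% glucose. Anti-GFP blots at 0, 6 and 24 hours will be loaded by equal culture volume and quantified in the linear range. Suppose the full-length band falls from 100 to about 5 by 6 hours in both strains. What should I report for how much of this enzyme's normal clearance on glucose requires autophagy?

I'll start with what is attached to the enzyme. GFP provides the epitope, but the last 178 residues of Cln2 contain its PEST region, a transferable degron used to make GFP short-lived. It promotes phosphorylation-dependent ubiquitination and proteasomal destruction, which needs no Atg1. In budding yeast it gives GFP a half-life of roughly half an hour, and I'd expect the conserved machinery of K. phaffii to recognise it, although the rate may differ.

Is that enough to dominate? Methanol keeps the promoter active, so continuous synthesis can maintain a respectable band despite rapid destruction. Glucose largely stops that supply. A fall from 100 to 5 in six hours is about 4.3 halvings, requiring a half-life of only about 80 minutes. The degron could easily explain all of it. Even if the native enzyme were cleared entirely by autophagy over many hours, the fusion would disappear first in both strains.

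I also wonder whether growth on glucose simply dilutes the band. Loading equal culture volumes deals with that, since division doesn't change the amount of existing protein per millilitre. The loss is real, but neither careful quantification nor PCR confirmation shows that it follows the enzyme's normal route.

So I would report only that the degron-tagged fusion is cleared without a detectable requirement for Atg1 at six hours. The autophagy-dependent share of normal clearance cannot be estimated, and should not be reported as zero. Before building the strains, I'd replace the cassette with plain GFP, or follow the untagged enzyme by antibody or targeted mass spectrometry. I'd then compare parent and atg1 deletion with added early time points, looking for slower loss of full-length protein and, with the GFP fusion, loss of the free GFP fragment that marks vacuolar delivery.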